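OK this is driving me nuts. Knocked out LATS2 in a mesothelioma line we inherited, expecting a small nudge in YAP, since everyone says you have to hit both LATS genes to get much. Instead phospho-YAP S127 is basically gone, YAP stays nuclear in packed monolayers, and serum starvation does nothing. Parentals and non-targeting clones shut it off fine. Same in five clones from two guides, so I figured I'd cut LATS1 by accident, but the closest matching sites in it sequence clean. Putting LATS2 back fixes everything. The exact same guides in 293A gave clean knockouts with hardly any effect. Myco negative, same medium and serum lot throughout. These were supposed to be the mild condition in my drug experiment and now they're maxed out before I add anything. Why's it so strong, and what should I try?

My best bet is that your line already lacks functional LATS1, so LATS2 was doing all the work. Hippo pathway defects are common in mesothelioma, and 293A has LATS1 to compensate. Two guides plus rescue make the phenotype convincing, but every clone shares the same parental background, and clean off-target sites would not reveal an existing lesion elsewhere in LATS1.

1. Blot LATS1 in the parentals and knockouts beside 293A, using an antibody that distinguishes it from LATS2. If the parentals lack it, treat your clones as missing both kinases. If it drops only in the knockouts, check that LATS2 rescue restores it.
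2. Authenticate the line by STR and look it up in DepMap, though stocks can differ between labs, so go by your own blot. If LATS1 is missing, check its mRNA, copy number and full coding sequence.
3. If it is present, immunoprecipitate it after serum starvation and blot for phospho-T1079, since phospho-antibodies can recognise both paralogues. Poor activation suggests this line mainly signals through LATS2. Sequence it too, in case it is kinase-dead.
4. Express LATS1 at modest levels in a knockout. Restored density and serum responses would support inadequate endogenous LATS1.

For your mild condition, use titrated LATS2 siRNA or inducible knockdown in the parentals, choosing a level that gives intermediate phospho-YAP and CTGF or CYR61 expression. Alternatively, knock out LATS2 in a mesothelioma line with both kinases working. Keep these clones as your maximal condition, where they can also test whether the drug needs LATS activity.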